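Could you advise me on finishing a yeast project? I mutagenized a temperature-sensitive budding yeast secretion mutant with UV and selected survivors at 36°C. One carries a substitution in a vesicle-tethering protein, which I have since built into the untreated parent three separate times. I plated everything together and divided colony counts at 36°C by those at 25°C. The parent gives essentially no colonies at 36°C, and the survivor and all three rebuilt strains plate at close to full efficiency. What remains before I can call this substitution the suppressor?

Selection acts on a whole genome, so a survivor may owe its growth to several variants together. When it does, one variant rebuilt alone can fail at the selection temperature and show its effect only in slightly cooler conditions. Your rebuilt strains already equal the survivor at 36°C, so the substitution needs no such help, and extra temperatures are unnecessary for showing causality. Go ahead and report it as sufficient for suppression. Present the plating efficiency of each independent strain alongside those of the parent and the original survivor.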